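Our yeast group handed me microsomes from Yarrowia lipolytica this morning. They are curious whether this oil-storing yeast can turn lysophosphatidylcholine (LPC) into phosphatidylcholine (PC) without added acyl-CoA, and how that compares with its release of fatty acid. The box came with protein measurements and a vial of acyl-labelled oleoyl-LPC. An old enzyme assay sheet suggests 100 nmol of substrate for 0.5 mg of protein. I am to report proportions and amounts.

Rushing ahead with that sheet could make this yeast look mainly hydrolytic simply because I flooded its membranes. A large LPC excess can move the dominant product from PC to fatty acid. The evidence is sparse and comes from safflower, whose microsomes contain about 14 nmol/mg, so I must establish the yeast's behaviour myself.

First I will quantify its native LPC by thin-layer separation and gas chromatography of the methyl esters, using an internal standard. Calling the amount per tube E, I will keep my addition, A, at or slightly beneath it, using hotter substrate if necessary. I will follow the reaction for 15 minutes at 30 °C and compare 0.5, 1, 2 and 5 times E.

I also need to count diacylglycerol, where fresh PC may end up. Combining those counts as T, with fatty acid as H, gives a transacylated proportion of T/(T + H). Roughly equal labelling of PC's two positions, checked with phospholipase A2, would support that route.

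Native LPC dilutes my tracer about twofold. Assuming the pools behave alike, I will report T/(2S) nmol of PC, with S = stock specific activity × A/(A + E).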